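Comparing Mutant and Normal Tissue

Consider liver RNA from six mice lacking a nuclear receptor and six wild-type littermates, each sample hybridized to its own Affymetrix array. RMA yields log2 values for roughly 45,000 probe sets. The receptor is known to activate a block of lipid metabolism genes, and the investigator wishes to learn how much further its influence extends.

It is tempting to test these values immediately, since RMA includes normalization. However, summarized values can retain a bias that varies with intensity, and experiments dominated by one direction of change seem especially prone to it. A slight offset between genotypes is enough to make a quiet gene significant. Such genes may outnumber the real findings. Requiring a twofold change hides many, but their p-values still loosen the FDR adjustment for the rest.

Analysis therefore begins with M-versus-A plots. The difference between genotype means is plotted against their average, with a lowess smoother. Each array x is also compared with a reference r, the probe set's mean after trimming a quarter of the values from each end, using M = x − r and A = (x + r)/2. Horizontal clouds centered on zero need no treatment. Tilted or curved ones call for global rank-invariant set normalization.

The central task is choosing one set of apparently unchanged genes for the whole experiment. With controls excluded, the N rows are ranked within each array, and the (N − 5000)/4 whose ranks have the highest variance across arrays are discarded, here about 10,000. Four such rounds leave 5,000. Ranks are recalculated every round because regulated genes disturb the positions of their neighbors.

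For each array, a lowess curve f(A) of span 0.25 is fitted to M using only this set, so the lipid genes cannot drag it downward. The curve should follow the invariant points. Uneven coverage may require a span nearer 0.5, with attention to the extremes. After interpolation, every value becomes x − f(A).

Successful correction levels the plots and lowers average replicate variance. Tests are then run on the corrected matrix and compared with uncorrected results. The method depends on abundant unchanged genes at all intensities and addresses neither uniform shifts nor gene-specific batch effects. Its validation against known truth rests on simulation, so important disputed genes deserve an independent assay.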